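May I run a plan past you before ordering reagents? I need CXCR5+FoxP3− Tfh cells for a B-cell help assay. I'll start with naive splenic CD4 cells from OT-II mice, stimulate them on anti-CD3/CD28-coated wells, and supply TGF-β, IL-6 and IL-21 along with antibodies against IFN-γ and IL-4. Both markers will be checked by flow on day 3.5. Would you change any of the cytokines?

I would keep all three. IL-6 and IL-21 cause trouble when someone wants CXCR5+FoxP3+ Tfr-like cells from naive precursors, because the pair removes almost all FoxP3. You want FoxP3-negative helpers, so that effect is exactly what you need. Leaving them out would give you a large double-positive population.

Add the cytokines and blockers at seeding, with TGF-β at 5 ng/mL, and avoid extra IL-2, which suppresses CXCR5. Stick to day 3.5 for staining, since short-lived double-positives can appear earlier. Order the reagents and proceed as planned.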